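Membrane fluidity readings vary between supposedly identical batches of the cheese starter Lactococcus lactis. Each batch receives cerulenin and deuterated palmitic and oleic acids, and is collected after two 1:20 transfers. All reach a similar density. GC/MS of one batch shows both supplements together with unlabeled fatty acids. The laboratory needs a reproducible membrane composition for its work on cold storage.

Suspect incomplete replacement. Two transfers dilute the original lipids 400-fold, but that sets no limit on chains made after the drug was added. Batches can grow equally well while retaining different amounts of their own fatty acids.

Analyze uninoculated medium to exclude an outside source of unlabeled chains. Then find a dose of fresh cerulenin that stops growth unless the supplements are present. If they cannot rescue growth, this approach will not work.

Restart the series and, above all, measure methyl esters by GC/MS after every transfer. Use the mass spectra to total the unlabeled chains, and collect cells only when that total is below your chosen limit. Carry an inhibited, unsupplemented tube alongside each transfer. Growth in that tube, or a stalled decline in unlabeled chains, calls for rechecking the drug.

Bacillus subtilis can need five to eight transfers to adapt and clear its own chains, but that number is not established for Lactococcus. Let your profiles set the count, and confirm each collected batch before comparing fluidity.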